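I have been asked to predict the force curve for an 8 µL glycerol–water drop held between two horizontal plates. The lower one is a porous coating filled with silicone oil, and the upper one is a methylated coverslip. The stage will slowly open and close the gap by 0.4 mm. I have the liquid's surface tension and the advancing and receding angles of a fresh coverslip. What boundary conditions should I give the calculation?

Those coverslip angles describe dry glass, so I shouldn't impose them. Oil can creep over the drop and, if it only partly wets the coverslip, collect in a ridge that pins the edge. I should expect roughly twice the dry angle range, with no advancing or receding plateaus. The porous plate will do nearly all the sliding, while the coverslip angle falls on opening and rises on closing. I'll film a cycle, extract angle and radius at each plate, and use those measurements. Dyed oil will tell me whether transfer occurs.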